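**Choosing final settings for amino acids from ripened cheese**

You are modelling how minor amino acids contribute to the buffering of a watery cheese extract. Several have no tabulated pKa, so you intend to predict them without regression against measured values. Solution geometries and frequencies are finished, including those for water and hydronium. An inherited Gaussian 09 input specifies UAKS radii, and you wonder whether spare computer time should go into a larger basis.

The telling feature is the pairing of UAKS cavities with uncalibrated energies of zwitterions and anions. Their electron density extends past the cavity wall, and the way the solvent model treats it carries straight into the answer. Standard IEF-PCM can overshoot by around two pKa units. A larger basis usually raises the values further, probably because the radii were fitted with small bases.

**Action.** Keep a moderate basis and switch to charge-compensated D-PCM.

1. Use `M062X/6-311++G** SCRF=(DPCM,Solvent=Water,G03Defaults,Read)` for all single points, including both reference species.
2. Supply `Radii=UAKS`, `Alpha=1.2`, `Surface=SES` and, above all, `ICOMP=4`.
3. Look for compensation, cavitation, dispersion and repulsion in each log.
4. Include thermal corrections and convert the free energy of proton transfer to water by pKa = ΔG/1.364 − 1.74 (kcal/mol, 298 K, all species at 1 M).

**What to expect.** Overall error should shrink by half a unit or somewhat more, seemingly through reduced overestimation. Dropping the compensation forfeits that improvement. The recipe has little independent validation, so try it on familiar cheese components such as glutamate and leucine.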